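Why might the best colony on a plate be the wrong one? With yeast CRISPR plasmids that carry one promoter twice, large colonies tend to be poorly edited. Recombination probably removes the costly editing machinery and spares the selectable marker. Good growth can mean that the intended burden has gone.

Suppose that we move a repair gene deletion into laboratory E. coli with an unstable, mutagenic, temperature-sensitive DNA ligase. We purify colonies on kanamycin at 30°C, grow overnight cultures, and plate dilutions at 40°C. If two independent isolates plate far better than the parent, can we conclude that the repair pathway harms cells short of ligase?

These cells multiply under a handicap before being tested, which lets variants free of it take over. As on the CRISPR plate, the marker vouches only for itself. Both isolates might have regained ligase, making an irrelevant deletion look protective. Yeast ligase mutants can recover the protein, probably through suppressors. In E. coli this is a suspicion, so measure the protein before interpreting the rescue.

1. Grow the wild type, the parent and both scored isolates at 30°C.
2. Shift them to restrictive temperature until the parent's ligase is depleted, finding that time by trial.
3. Immunoblot with a loading control. If ligase is restored, report that association and withhold the pathway claim.
4. Whatever the blot shows, add back the deleted gene and sequence the ligase allele. Propose a pathway role only if ligase stays low, rescue tracks the deletion and reverses on complementation, and another deletion in the pathway agrees.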